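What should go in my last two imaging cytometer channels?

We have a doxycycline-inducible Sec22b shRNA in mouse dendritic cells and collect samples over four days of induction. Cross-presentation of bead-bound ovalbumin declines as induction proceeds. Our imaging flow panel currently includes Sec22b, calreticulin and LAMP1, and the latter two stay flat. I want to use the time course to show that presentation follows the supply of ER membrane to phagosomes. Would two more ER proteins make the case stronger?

Give those channels to IRAP and syntaxin 6. They identify storage endosomes, a compartment that Sec22b shRNA can all but abolish with no obvious change in ER or lysosomal staining. IRAP trims peptides and its endosomes restrain phagosome maturation, so its loss alone means faster degradation and poorer cross-presentation. Your time course cannot separate that from reduced ER supply, because both could follow induction.

Include a doxycycline-treated non-targeting line, fix the laser powers, compensate, and gate on focused single cells without saturated pixels. Within each day's sample, plot mean IRAP and syntaxin 6 intensity against the same cell's Sec22b. Strong positive slopes alongside flat LAMP1 suggest endosome depletion. Control-level staining throughout makes it unlikely. Syntaxin 6 also sits in the trans-Golgi network, so use confocal sum projections to compare signal per area outside and inside the Golgi and check for redistribution.

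If the markers decline, assay maturation and calnexin recruitment separately on isolated phagosomes. Flat whole-cell LAMP1 doesn't establish normal maturation.

Support for this effect is limited to one hairpin without rescue, and it isn't proven to cause the presentation defect. See whether hairpin-resistant Sec22b reverses both changes in your line.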